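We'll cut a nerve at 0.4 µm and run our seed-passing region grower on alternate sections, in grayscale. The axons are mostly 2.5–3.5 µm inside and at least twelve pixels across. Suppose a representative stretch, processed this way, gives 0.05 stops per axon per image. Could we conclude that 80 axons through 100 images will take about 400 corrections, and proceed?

Omitting images can be costly when software locates a small object from its previous position. With axons under 4 µm, stretching the interval from 0.8 to 1.6 or 2.4 µm increases total corrections, probably because more seeds fall outside their targets.

What matters, though, is the physical distance between the images used. Alternate 0.4 µm sections lie 0.8 µm apart, which is already the recommended spacing for fibers this small. Your rate would also be measured at the very spacing you will use. So yes, 80 × 100 × 0.05 gives a sound estimate of 400 corrections. Go ahead with alternate sections.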